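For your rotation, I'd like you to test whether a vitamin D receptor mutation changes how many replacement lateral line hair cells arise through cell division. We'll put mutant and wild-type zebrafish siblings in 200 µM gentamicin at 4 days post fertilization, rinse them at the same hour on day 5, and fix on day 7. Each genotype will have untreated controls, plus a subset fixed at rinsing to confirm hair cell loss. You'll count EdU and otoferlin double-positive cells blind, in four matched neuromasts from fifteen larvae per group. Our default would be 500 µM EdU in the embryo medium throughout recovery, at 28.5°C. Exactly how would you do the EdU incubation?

A replacement hair cell will be double-positive only if its precursor passed through S phase while EdU was available, so the incubation has to cover the divisions that supply the cells counted on day 7.

At 200 µM, gentamicin kills many lateral line hair cells within the first few hours, and supporting cells enter S phase well within a day of that injury. Regeneration is therefore under way before the day 5 rinse. Some early progeny may mature and be killed by the remaining drug, but precursors and immature hair cells take up little gentamicin because they lack working transduction channels. A precursor could finish replicating its DNA overnight, divide once and produce two surviving hair cells. With EdU added only at rinsing, both would appear to have arisen without division. A mutant that merely responded later could then seem to make more hair cells by division than its siblings.

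Starting EdU earlier also labels ordinary developmental additions, but identically labelled untreated controls estimate that background for each genotype. Label dilution is of little concern with a continuous supply, and EdU reaches these superficial cells readily from the bath, so cold treatment or high DMSO is unnecessary. The remaining cost is toxicity, since prolonged incorporation can slow cycling cells. Tolerance of 500 µM for three days is an assumption, worth one small pilot comparing total regenerated hair cells with and without EdU in both genotypes, with the dose lowered if counts fall.

The default carries a substantial risk of missing the first wave of divisions, so EdU should start with the gentamicin on day 4. Larvae are incubated in 500 µM EdU in embryo medium at 28.5°C, rinsed on day 5, returned immediately to fresh 500 µM EdU, and kept in it until fixation on day 7, with untreated controls on the same schedule.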